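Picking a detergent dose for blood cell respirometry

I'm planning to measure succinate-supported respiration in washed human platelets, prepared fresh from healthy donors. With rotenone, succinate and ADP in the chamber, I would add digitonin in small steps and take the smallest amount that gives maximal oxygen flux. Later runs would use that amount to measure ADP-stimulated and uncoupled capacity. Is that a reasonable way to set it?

Yes. Taking the maximum is a concern in fresh human PBMCs, where respiration rises and then falls during this titration. Limited evidence suggests that their peak dose is too high, leaving uncoupled capacity below ADP-stimulated capacity, so their doses need comparing in full runs.

You have platelets, which are reported to lack that biphasic response, and the classical titration remains the guide. Use the platelet density planned for your experiments, let the flux settle after each addition, and adopt the smallest dose that gives maximal respiration.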